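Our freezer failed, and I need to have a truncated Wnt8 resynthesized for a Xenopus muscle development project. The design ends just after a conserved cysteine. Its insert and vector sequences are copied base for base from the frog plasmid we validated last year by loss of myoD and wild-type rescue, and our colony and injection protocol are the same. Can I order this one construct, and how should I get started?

Yes, order just that one. Comparing several stops matters when you borrow an endpoint for another species' Wnt, because equivalent cuts can yield very different protein levels and inhibition. You are recreating an identical reagent already proven in your own system, so that uncertainty does not arise.

Verify the delivered sequence, transcribe capped mRNA, and check its integrity and concentration. Inject your established dose, keeping control siblings and your normal rescue group. Confirm the familiar myoD loss in the first clutch, then carry on with the muscle experiments.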